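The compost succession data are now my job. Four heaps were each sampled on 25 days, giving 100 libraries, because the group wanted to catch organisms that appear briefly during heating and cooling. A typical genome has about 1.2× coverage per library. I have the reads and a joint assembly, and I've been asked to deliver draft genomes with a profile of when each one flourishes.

The number that decides my approach is 1.2×. I would normally reach for CONCOCT, but it adds pseudocounts, takes logarithms and fits Gaussians. With so many counts near zero, contigs from one genome can look quite different by chance. Before sequencing, I could have suited that tool with 10–20 contrasting samples at 6–12×, at the risk of missing brief blooms. Collapsing everything into one profile now would erase the succession.

A multinomial mixture expects small counts and can draw information from every library, so I'll use that.

1. I'll retain the N contigs longer than about 1 kb and map each library separately. The raw count for contig i in library j is x_ij.
2. I'll treat each contig's counts as multinomial given their total. Genome k has weight π_k and library proportions a_kj summing to one. Biases common to all libraries cancel.
3. For starting values, I'll take the top 10–30% of contigs by read count and cluster them hierarchically into K groups using cosine distance.
4. I'll calculate s_ik = log π_k + Σ_j x_ij log a_kj, subtract each contig's largest score, exponentiate, and normalize across genomes to get memberships q_ik.
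5. I'll set π_k = Σ_i q_ik / N and a_kj ∝ Σ_i q_ik x_ij, normalized across libraries.
6. I'll repeat steps 4 and 5 until the likelihood L settles, then place each contig in its most probable bin.
7. I'll try a range of K and minimize BIC = −2 log L + K(P+1) log N, with P = 100.

The fitted proportions, adjusted for library size, give the time profiles. Genomes with proportional abundances may remain together, and strains will separate only partly.

The case for this choice rests mostly on simulations with older tools, and labs disagree. I'll test it against a coverage-based binner on simulated compost at our depth, using precision, recall and adjusted Rand index. Then I'll check the real bins with single-copy genes and available references.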